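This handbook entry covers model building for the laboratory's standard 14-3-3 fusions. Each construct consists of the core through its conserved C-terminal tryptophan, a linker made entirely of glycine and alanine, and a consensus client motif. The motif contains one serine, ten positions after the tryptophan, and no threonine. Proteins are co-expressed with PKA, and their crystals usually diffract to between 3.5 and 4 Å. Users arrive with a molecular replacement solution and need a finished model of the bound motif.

Build these complexes from a known structure in the usual orientation. Fusions need a more elaborate assignment when the linker offers the kinase an extra serine or threonine. A phosphorylated serine just before the motif's arginines can apparently bind backwards and pass for the intended site. Our linker has only glycine and alanine, and the whole tail has a single phosphorylatable residue, so that competition cannot occur.

1. Refine the core and calculate maps before adding peptide. This gives you a view of the grooves that is not biased by the model you expect to find.

2. Look for a strong peak in the phosphate pocket with backbone density extending from it. An isolated peak may be sulfate from the crystallization solution and does not justify building a peptide.

3. Superpose a well-resolved 14-3-3 complex with a similar consensus motif and copy its peptide. Its geometry is more reliable than anything you could build freely at this resolution.

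4. Substitute the client's residues, placing the motif's serine at the phosphate. Because it is the only candidate, this fixes the numbering without any need to refine rival assignments.

5. Remove residues and side chains that the map does not support. The ends of the motif are often mobile, and the template may show more than your crystal does.

6. Build the linker only where it is visible, displaying symmetry mates as you work. Tails often reach a neighboring dimer, and ten positions are enough for normal binding.

7. Refine with tight geometry and reference restraints, then inspect an omit map for every groove. Low-resolution data are easily overfitted, and some grooves may be less occupied than others.

8. Confirm phosphorylation by routine intact mass measurement, which should show about 80 Da added per phosphate. Then validate the model and report the motif's serine as the bound residue, noting any disordered segments.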